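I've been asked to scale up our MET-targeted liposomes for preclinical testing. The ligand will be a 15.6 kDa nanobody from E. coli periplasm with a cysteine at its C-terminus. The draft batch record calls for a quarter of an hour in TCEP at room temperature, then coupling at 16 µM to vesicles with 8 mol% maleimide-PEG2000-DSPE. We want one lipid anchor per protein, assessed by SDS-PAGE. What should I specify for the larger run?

The reduction needs my attention first. With an anti-MET nanobody, the drafted conditions give a band at roughly 25 kDa, whereas one anchor should put it at roughly 18.5 kDa. It is distinct from the dimer at about 30 kDa. I suspect TCEP reaches the buried disulfide and exposes two more attachment sites, but PEG conjugates can run oddly, so I can't read a lipid count from the gel. Simply multiplying the volumes could commit our whole protein stock to a mixture we didn't intend.

First, I'll specify a 200-fold molar excess of TCEP for 5 minutes at room temperature, followed by desalting. Large volumes take longer to handle, so the columns must be ready beforehand. If that timing is impractical, I'll use 15 minutes on ice. Either treatment gives less heavy material and maintains efficient coupling at 8 mol% maleimide.

Second, I'll change the lipids to 4 mol% maleimide-PEG-DSPE with 4 mol% methoxy-PEG-DSPE. That looks more like single attachment on a gel, though I can't put a percentage on it. I won't economize with 1 or 2 mol%, where over half the nanobody stays free at 64 µM. Even 4 mol% loses efficiency at the top loadings, so I'll stay at 16 µM.

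Third, I'll run a pilot, since qualitative gels of a lone nanobody are a slim basis for a batch record. I'll split the protein between mild and harsh reduction, couple both to the same vesicles, and load free nanobody alongside them. Binding needs its own assay, because I don't know whether the heavy form behaves differently.

The pilot will decide the record. If no heavy conjugate appears, our usual reduction can stay. If it appears at an unchanged share, I'll go milder again and look into migration artifacts or maleimide reacting with amines. If harsher reduction enlarges its share, I'll scale up the mildest condition that gives good coupling.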